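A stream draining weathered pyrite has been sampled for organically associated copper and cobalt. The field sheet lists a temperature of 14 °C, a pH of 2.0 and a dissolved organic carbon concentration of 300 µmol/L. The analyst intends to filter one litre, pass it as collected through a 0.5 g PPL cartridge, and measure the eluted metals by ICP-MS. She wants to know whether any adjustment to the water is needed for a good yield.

Begin with how metal reaches the extract. If a volume V contains organic carbon at concentration D, the cartridge recovers a fraction f of that carbon, and the extract has a metal/carbon ratio q, then the metal collected is M = V × D × f × q.

Adjusting the pH of a given sample leaves V and D essentially fixed, so:

M(adjusted)/M(as collected) = fold change in f × fold change in q.

In fresh water near pH 8, f is small because charged ligands escape with their metals. Lowering the pH to 2 raises f about fourfold, while q halves for copper and barely changes for cobalt. Loading such water unadjusted therefore forfeits about half the obtainable copper and three quarters of the obtainable cobalt.

This stream, however, is already at pH 2.0. Its ligands are as protonated as that treatment would make them, both factors equal one, and there is nothing to gain. The analyst should load it as collected.

1. Filter the sample, confirm its pH, and keep aliquots for carbon and total dissolved metals.
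2. Prepare the sorbent with methanol and then 0.01 M HCl.
3. Pass the litre through slowly. It contains 0.3 mmol of carbon, below the roughly 0.5 mmol that this cartridge can take.
4. Wash with two cartridge volumes of 0.01 M HCl, and dry the bed with nitrogen.
5. Elute with at least 2.5 mL of methanol, finding the volume by weight.
6. Take an aliquot to dryness, redissolve it in 1 M nitric acid containing a rhodium internal standard, and sonicate for 10–15 minutes before ICP-MS.

Scale the blank-corrected amount to the whole eluate to obtain M. Recovery is M divided by the dissolved metal loaded, with UV digestion beforehand if the totals are measured using chelating resin. The result is reported as metal extractable by PPL at pH 2, which here is also the natural pH.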